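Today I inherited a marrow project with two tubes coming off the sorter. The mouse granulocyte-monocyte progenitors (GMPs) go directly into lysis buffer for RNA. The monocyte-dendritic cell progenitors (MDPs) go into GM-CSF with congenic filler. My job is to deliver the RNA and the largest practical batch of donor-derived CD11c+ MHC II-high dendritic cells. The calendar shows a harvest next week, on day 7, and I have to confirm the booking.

Harvesting at one week is the standard choice, and its weakness is that it misses most dendritic cells from cultured GMPs, which peak after the second week. If I were growing those, I would allow three weeks. My GMPs are lysed on the day of sorting, though. The only donor cells in culture are MDPs, whose dendritic cells peak by about day 7, so I will confirm the booking. I will change half the medium midweek, collect the loose cells gently, and sort live, donor-marked CD11c+ MHC II-high cells as planned.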